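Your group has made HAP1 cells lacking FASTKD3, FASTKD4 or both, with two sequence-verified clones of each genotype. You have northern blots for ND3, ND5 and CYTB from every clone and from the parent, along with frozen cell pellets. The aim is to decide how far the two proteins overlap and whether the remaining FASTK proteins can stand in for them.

**1. How many family members does the double knockout lack?**

You cannot know yet. Parental HAP1 can be without FASTKD2, in which case your singles lack two members and your double lacks three. Targeting FASTKD2 next would remove nothing. This absence is not seen in every laboratory, so check your parent for all six members by RT-PCR and immunoblot, with 143B as the FASTKD2-positive control. Blot whole cells and enriched mitochondria, including a mitochondrial loading marker.

**2. What can you conclude if FASTKD2 is undetectable?**

You can judge compensation only among expressed members, and you must state the background. Matching clones do not help, since they inherited the same gap. The size of any bias is unknown. Express FASTKD2 in the parent and knockouts, and see whether the differences between them narrow.

**3. What else is needed before assigning roles?**

Repeat the family blots on the clones, adding MRPP1 and ELAC2. Look for gains as well as losses, and test whether rescue undoes them. Then compare precursor and mature bands across genotypes for each transcript. Measure translation too, because ND5 synthesis can persist with very little mature mRNA.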